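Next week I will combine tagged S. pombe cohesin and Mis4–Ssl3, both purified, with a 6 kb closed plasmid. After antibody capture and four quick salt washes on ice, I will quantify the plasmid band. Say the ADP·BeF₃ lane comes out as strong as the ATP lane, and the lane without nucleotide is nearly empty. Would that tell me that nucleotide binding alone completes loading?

The hydrolysis-blocked sample would meet high salt only briefly and on ice. Under those conditions, the gripping intermediate formed with ADP·BeF₃ remains on a closed plasmid, so I should expect a strong band even without completed loading. Probably the salt disrupts its electrostatic hold while a protein enclosure stays shut around the DNA. My empty lane would show only that retention needs nucleotide.

To give the band meaning, I have to ask how stable the complex is. ATP-loaded cohesin endures 60 minutes at 32°C in high salt, and the intermediate does not. I will scale up all three reactions so that each yields three aliquots after washing. The first goes directly to the gel, the second gets that warm hour, and the third waits in matching buffer on ice. I will start with 500 mM NaCl.

A fading ADP·BeF₃ band beside a steady ATP band would show that my washes had preserved a less stable state. I will draw my conclusion about hydrolysis from the warmed lanes.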